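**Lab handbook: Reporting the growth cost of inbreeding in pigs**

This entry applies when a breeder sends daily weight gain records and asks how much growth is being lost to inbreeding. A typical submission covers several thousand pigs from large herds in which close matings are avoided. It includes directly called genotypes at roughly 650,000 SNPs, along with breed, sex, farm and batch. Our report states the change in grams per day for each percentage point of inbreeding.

The customary regression on frequency-based F_UNI tends to make inbreeding look too cheap. Damaging recessives seem largely to be rare, so random homozygosity at common markers blurs the predictor, especially in outbred herds.

1. Analyse called autosomal genotypes by breed and chip, without imputation or pruning, because both alter which homozygous stretches are detected.
2. Identify runs of homozygosity, starting with a 1.5 Mb minimum. Long runs indicate shared descent, which makes untyped rare alleles homozygous too.
3. Revalidate the calling settings and try longer minimums, because the defaults for this method were established in humans.
4. Divide each pig's summed run length by the pig autosomal length to obtain F_ROH. A human denominator would distort the scale.
5. Regress gain on F_ROH, allowing for sex, farm, batch and population structure to limit confounding. Report 0.01 times the slope.
6. Calculate var(F_ROH)/var(F_UNI), which predicts the share of that slope F_UNI would recover. A ratio of one half means missing about half the cost, regardless of herd size.
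7. Fit both predictors simultaneously, because experience across labs is inconsistent. If F_UNI dominates, common variants may matter more, and the choice needs revisiting.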